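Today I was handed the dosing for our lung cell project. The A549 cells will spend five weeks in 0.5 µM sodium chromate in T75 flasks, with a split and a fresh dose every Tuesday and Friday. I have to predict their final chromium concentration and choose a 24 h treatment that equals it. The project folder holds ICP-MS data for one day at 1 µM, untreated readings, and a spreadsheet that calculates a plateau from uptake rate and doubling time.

What stands out is that these cells will be passaged about ten times, while my only uptake data come from their first day. The spreadsheet assumes that uptake per cell never changes, so daily doubling gives a plateau at twice the 24 h value. Yet passaged A549 cells can sit at about a third of that first-day value, even when growth slows. I could be sixfold too high. Density, dilution between feeds, depletion or adaptation might contribute, but the cause isn't settled.

First, I need a real chronic measurement. I'll run 0.5 µM for two weeks and sample weekly to see whether the level is flat. Every harvest needs the same density, medium volume and delay after dosing. I'll calculate concentration as moles of chromium / (cells counted × mean cell volume).

Second, I need suitable standards. Allowing 60–100 times the medium concentration gives a provisional chronic level of 30–50 µM, whereas a day at 1 µM should give roughly 260 µM. I'll centre the curve on the digest equivalent of 45 µM and cover about 10–400 µM.

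Third, I'll subtract the untreated readings and take 1 µM × chronic concentration / acute concentration. With my planning figures, that is 45/260, or about 0.17 µM, well below the chronic dose.

Fourth, I'll test 0.05, 0.1, 0.17, 0.25 and 0.5 µM for 24 h at the chronic flasks' harvest density, then interpolate. I can't take proportional uptake for granted at such low doses, and using the same density might move the answer upward.

Finally, I'll reserve sister flasks to confirm the match in week five. Samples on a Wednesday and just before Friday's split will help show whether I'm missing a peak, and the spent medium will tell me whether chromate is running low.

These ratios have little independent backing, so I'll use them only to lay out the pilot. The prediction I hand back will come from our own flasks.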